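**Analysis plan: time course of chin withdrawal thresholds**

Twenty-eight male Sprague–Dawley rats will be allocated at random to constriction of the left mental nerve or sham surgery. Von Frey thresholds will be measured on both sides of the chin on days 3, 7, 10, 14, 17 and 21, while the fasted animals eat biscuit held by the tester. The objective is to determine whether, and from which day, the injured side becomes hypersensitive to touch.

**Primary comparison.** Each side will be judged against its own baseline and the corresponding side in shams. In this preparation, the uninjured side's threshold rises to about twice the injured side's by three weeks, while the injured side's stays stable. A left-versus-right test would therefore suggest hypersensitivity without any fall in threshold.

**Eligibility.** Rats will be trained for 12 days to rear and eat continuously, with the biscuit withdrawn if they snatch. Those that fail to learn or consistently respond to the weakest filament will be excluded before surgery.

**Measurement.** A blinded tester will work in the home cage after an overnight fast and feed the rats afterwards. Three baseline sessions will precede surgery. Because chin thresholds lie near or above the 15 g limit of paw sets, we will use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments. Starting at 8 g, each will be pressed perpendicularly until it just bends. A flinch or fast withdrawal will prompt a step down, and anything else a step up. The 50% threshold will be calculated from six stimuli around threshold, with non-responders assigned 40 g.

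**Inspection.** Raw thresholds will be plotted by side and day as they accumulate. The series will be extended if readings pile up at 40 g.

**Model.** For each side we will subtract the mean log baseline from each postoperative log threshold. These changes will enter a mixed model with surgery, side, day and their interactions, and a random effect for rat. Constricted and sham groups will be contrasted within each side, adjusting for multiple days.

**Interpretation.** A rise confined to the right will be reported as such, establishing neither hypersensitivity nor normal sensation on the left, since a general dulling could conceal tenderness there. We will date the onset of hypersensitivity only from a left-sided fall relative to both baseline and shams.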